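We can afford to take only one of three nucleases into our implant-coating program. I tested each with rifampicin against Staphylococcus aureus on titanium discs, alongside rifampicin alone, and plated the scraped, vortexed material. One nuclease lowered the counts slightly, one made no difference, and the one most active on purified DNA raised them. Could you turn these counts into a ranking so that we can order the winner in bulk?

Hold the order, because this ranking could come out backward. A staphylococcal aggregate yields a single colony however many living cells it holds. A nuclease that separates aggregates well therefore earns more colonies per survivor and may look worst even while helping rifampicin.

Repeat the screen with a vehicle group and each nuclease by itself, including cells shed into the liquid and rinses. Using mean log10 counts, score each candidate as (combination − rifampicin) − (nuclease − vehicle), with a confidence interval. Negative scores favor added killing, provided that dispersal has a similar effect with and without the drug.

That assumption is untested here, so give priority to microscopy of the plated suspensions. If aggregate sizes differ, wash away the rifampicin and gently sonicate half of every sample until its count stops climbing. Check that this leaves a dispersed culture unharmed and produces matching particle sizes across groups.

Rank the candidates on those counts. Your most active nuclease may still lose, but the present plates are insufficient grounds for rejecting it.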